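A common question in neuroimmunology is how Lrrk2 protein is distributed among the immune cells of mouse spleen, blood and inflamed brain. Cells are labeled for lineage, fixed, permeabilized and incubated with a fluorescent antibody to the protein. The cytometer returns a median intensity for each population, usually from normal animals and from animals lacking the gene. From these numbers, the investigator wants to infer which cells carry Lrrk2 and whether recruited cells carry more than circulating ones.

Choose mice with enough Lrrk2 to measure: BAC transgenics that overexpress the unmutated mouse gene from its own promoter (JAX 012466). The reason follows from what makes a cell fluoresce.

Approximately, F = B + kN, where B is autofluorescence plus nonspecific binding, N is the amount of Lrrk2, and k is fluorescence per unit of protein. A knockout gives B alone, so detection requires kN to stand out from the variation in B.

For cultured macrophages, N in mice is around 20 percent of N in humans. A comfortable human signal can thus sink into background with k unchanged. Swapping clones leaves N untouched, whereas the transgene raises it to about the human value. The remaining steps follow.

1. Measure B with knockouts in every run, and test native N with a few nontransgenic littermates.

2. Optimize on spleen. Surface-stain, fix, permeabilize and titrate Alexa Fluor 647-conjugated c41-2 for the best transgenic-to-knockout separation in live CD45-positive, CD11b-positive cells. If only transgenics separate, native protein is below detection. If nothing does, repair the staining.

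3. Recruit monocytes, since healthy perfused brain has few. Inject 10 µg α-synuclein fibrils bilaterally into the midbrain, with saline controls. At 72 hours, perfuse and digest the midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C.

4. Because B varies by cell type, split CD11b-positive, Ly6G-negative cells into CD45-low microglia and CD45-high infiltrates. Analyze both Ly6C-positive and Ly6C-negative infiltrates, as the latter may be richest in Lrrk2.

5. Within each population and tissue, estimate kN = median F(transgenic) − median F(knockout).

6. Compare brain with the same animal's blood, expecting signal in monocytes and little in microglia or T cells.

Here N represents overexpression, which may alter the cells, so immunoblot sorted cells for native levels. Experimental backing is sparse, and the spleen pilot should precede any large cohort.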